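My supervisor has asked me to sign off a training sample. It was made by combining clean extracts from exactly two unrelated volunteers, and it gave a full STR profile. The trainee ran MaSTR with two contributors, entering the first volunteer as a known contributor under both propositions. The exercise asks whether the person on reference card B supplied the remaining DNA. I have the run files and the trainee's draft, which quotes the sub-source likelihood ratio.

Quoting the "sub-source" Simple LR is the usual move, and its flaw is that it does not track a person's position across loci. With several unknowns and one contributor too many, it can lift non-contributors above 1. That calls for the Overall LR, the average of whole-profile LRs over positions. Here, though, preparation fixes the count at two, and the known volunteer fills one place. Person B has just one position available, so there is nothing to switch between or average over. The trainee's choice stands, and I will finish my normal checks.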